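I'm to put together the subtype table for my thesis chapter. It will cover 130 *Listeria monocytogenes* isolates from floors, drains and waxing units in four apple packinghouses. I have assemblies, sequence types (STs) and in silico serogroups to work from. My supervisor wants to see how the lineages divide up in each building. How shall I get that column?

Above all, I need to put the genomes on a core-genome tree before counting anything. I'll call alleles with the 1,827-gene MLST scheme, add references from the four lineages, and run neighbor joining on the pairwise allele differences. Each isolate takes the lineage of the references it groups with.

Copying lineage from serogroup would be quicker, and right for the IIa isolates and most IIb clones. But ORF2819 gives a IIb call in lineage III ST1512 too, and retyping can't catch that, because the marker is truly present. With lineage III reaching around two fifths of isolates in some packinghouses, I can't treat it as a curiosity.

My hunch is that IIb isolates with novel or singleton STs are the ones to look at first, though with assemblies in hand I can place all 130.

The table will show marker patterns separately, without antigenic serotypes. Anything unplaced stays unconfirmed, and any IIb isolate on the lineage III branch gets counted as lineage III.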